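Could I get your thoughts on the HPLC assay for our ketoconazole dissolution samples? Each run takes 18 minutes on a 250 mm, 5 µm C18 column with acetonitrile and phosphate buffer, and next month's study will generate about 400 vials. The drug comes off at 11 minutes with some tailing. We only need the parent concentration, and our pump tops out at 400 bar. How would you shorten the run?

I'd move to a 50 × 4.6 mm, roughly 2.7 µm core-shell C18 column with good endcapping. With the same mobile phase and flow, ketoconazole should elute at around 2 minutes, allowing a 3 to 4 minute run. That takes 400 vials from 120 hours to about 20 to 27, plus injection time.

- Start at 1.0 to 1.5 mL/min and 35 to 40 °C, which should stay comfortably below 400 bar.
- Run isocratically to avoid re-equilibration, adjusting the acetonitrile for a retention factor of 2 to 5.
- Inject about 5 µL in a diluent no stronger than the mobile phase, checking that the drug stays dissolved for the whole queue.
- Use short, narrow tubing and collect at 10 Hz or more to preserve the sharper peak.

The tailing is probably basic ketoconazole interacting with silanols, so the new column may cure it. Otherwise, try 20 to 25 mM phosphate near pH 3, with less acetonitrile because the protonated drug elutes earlier.

If you can't buy a column, raise the acetonitrile in steps of 5 percentage points, watching for phosphate precipitation above about 70%, and stop shortly after the peak. A 7 to 8 minute run is a reasonable target.

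Before the study, inject blank medium, placebo and an aged sample to check for coelution, then confirm linearity, recovery, precision and autosampler stability. With biorelevant or surfactant media, fit a guard column and wash after each batch, flushing out the buffer before going to high organic.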